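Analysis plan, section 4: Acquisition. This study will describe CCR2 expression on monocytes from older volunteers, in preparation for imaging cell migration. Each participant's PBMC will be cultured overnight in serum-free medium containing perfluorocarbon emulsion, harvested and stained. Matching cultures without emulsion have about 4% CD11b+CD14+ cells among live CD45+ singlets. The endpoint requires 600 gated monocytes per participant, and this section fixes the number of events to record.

We will record 600 / (0.04 × 0.05) = 300,000 live events, assuming that labeled samples retain only 5–12% of the unlabeled monocyte frequency. Overnight perfluorocarbon exposure can lower that frequency by about an order of magnitude, so the conventional 15,000 events could supply only 30 monocytes. Scraping ultra-low-attachment flasks does not reliably prevent this, and viability may be unaffected. Absolute monocyte recovery will therefore be its own quality measure. Because the multiplier is provisional, we will revise it after piloting paired cultures from several participants.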